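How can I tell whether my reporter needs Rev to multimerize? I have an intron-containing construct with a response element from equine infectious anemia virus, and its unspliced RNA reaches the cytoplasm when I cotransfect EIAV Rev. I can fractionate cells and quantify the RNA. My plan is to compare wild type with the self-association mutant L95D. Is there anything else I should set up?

Change the mutant first. Although residue 95 is far from the known nuclear localization signal (NLS), L95D also disrupts nuclear localization. It is essentially inactive even on RNAs that tolerate poor multimerization, so your plan would exaggerate dependence.

1. Align your Rev sequence, since numbering varies among strains, and pick a replacement. L95D with an SV40 NLS fused at the C-terminus, before the stop codon, remains severely defective in multimerization and is best for asking whether that is dispensable. Its localization recovers only partly, making modest losses ambiguous. E109K localizes normally and gives a cleaner explanation for a defect, but its residual self-association can hide dependence. It must be lysine: arginine has a moderate effect, and alanine, aspartate and histidine leave activity intact. Both L95D and E109K retain CRM1 and response-element binding in lysates.

2. Count the exported RNA's length, including retained introns. Dependence tends to rise with length, without a universal cutoff. With the env-region element, expect E109K to work around 2,000 nucleotides and struggle around 5,000. With the gag-region element, think roughly 400 and 1,200. To test length itself, extend your reporter while preserving its protein product and single functional element.

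3. Validate in your own cells. Use immunofluorescence for localization, and co-immunoprecipitation or proximity ligation of differently tagged copies for self-association. A short Rev-dependent control should stay active and a long one should suffer. If both fail, suspect a general defect. If you can, include wild type carrying the same NLS.

4. Titrate Rev and measure cytoplasmic, nuclear and total RNA, with wild-type and no-Rev controls for every transcript. Unexported RNA probably decays, so cytoplasmic-to-nuclear ratios alone can understate a defect. A deficit clearly beyond the short control's supports dependence for that reporter only.

The evidence rests on two mutants, mostly overexpressed in culture, and does not separate length from the number of inhibitory elements. Luciferase reporters and other lentiviral Revs are untested, and preserved export doesn't prove Rev works as a monomer.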